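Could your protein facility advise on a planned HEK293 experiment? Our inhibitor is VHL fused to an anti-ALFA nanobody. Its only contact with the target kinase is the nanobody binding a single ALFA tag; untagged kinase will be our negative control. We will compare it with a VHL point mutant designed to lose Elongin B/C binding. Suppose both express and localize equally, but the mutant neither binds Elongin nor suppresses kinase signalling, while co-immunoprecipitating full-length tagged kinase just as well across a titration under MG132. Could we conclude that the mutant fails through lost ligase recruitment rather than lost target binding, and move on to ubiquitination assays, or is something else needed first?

The mutation could do more than remove Elongin binding, because VHL relies on Elongin B/C to fold stably. A poorly folded mutant might be degraded, aggregate or obstruct its fusion partner. But you stipulate equal expression and localization, and it still captures the kinase normally. Since the only contact is a separate nanobody binding one tag, there is no second, VHL-dependent interface whose loss could be concealed by the first.

MG132 also does more than preserve the target, since it stresses cells and depletes free ubiquitin. Those effects would matter for interpreting signalling under the drug, but they should not create nanobody affinity. Here it usefully stops the active construct from destroying the protein you are trying to compare. Detecting full-length kinase rules out capture of just a tagged fragment, and the untagged control addresses sticking to the beads or to VHL.

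Lysis lets proteins meet that might have been apart in the cell, and a very tight nanobody can bind in the lysate. For that to mislead you, however, the mutant would have to be selectively unable to reach the tag in cells, despite the same distribution and an unchanged binding domain. Nothing you describe points that way. Similarly, a single saturating pull-down could hide weaker binding, but matching across a titration makes a loss large enough to abolish activity unlikely. Purified-protein affinity measurements would hardly change the decision.

The tag or bound nanobody might itself impair the kinase, yet the mutant occupies the same tag without suppressing signalling. That argues against simple obstruction and makes Elongin recruitment the relevant difference. It does not yet show that the kinase is ubiquitinated or degraded, which is what your next experiments will address.

If the results come out as you describe, you can reasonably attribute the mutant's failure to lost ligase recruitment with target binding retained. Go straight on to the ubiquitination assays.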